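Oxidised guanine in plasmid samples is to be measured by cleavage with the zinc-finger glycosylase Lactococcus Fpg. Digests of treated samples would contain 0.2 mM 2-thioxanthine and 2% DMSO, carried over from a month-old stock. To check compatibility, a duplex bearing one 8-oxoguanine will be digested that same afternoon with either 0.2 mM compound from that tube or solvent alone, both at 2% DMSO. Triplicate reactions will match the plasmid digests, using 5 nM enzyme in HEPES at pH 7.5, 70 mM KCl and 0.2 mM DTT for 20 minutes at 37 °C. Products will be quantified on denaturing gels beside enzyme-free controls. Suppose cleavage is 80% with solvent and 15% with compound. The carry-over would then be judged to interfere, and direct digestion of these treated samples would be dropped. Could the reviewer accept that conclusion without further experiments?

A fall in cleavage from 80% to 15% is far larger than ordinary pipetting or gel quantification error, and triplicates would expose a stray reaction. Both arms contain 2% DMSO, so the solvent cannot explain the difference. The solvent arm shows that the enzyme is active, while the enzyme-free lanes account for breakage during handling. If 80% is near the reaction's plateau, the comparison understates the loss of activity.

The age of the stock deserves more thought. Sulfur compounds such as 2-thioxanthine can oxidise during storage in DMSO, and a resulting disulfide could attack the cysteines of the Fpg zinc finger. With only 0.2 mM DTT present, protection is not assured. The inhibitor might therefore be a storage product, and fresh compound might behave differently.

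Would that alter the conclusion? The claim is only that the carry-over interferes, and the carry-over comes from the very tube being tested. The check uses it on the same afternoon, at the same concentration, with the same enzyme level, buffer, reductant and incubation. Whatever has formed in that tube is thus part of what needs testing. A fresh stock would help establish whether 2-thioxanthine itself inhibits Fpg, but neither outcome would make these samples suitable for direct digestion.

The duplex is an imperfect stand-in for a plasmid, so the extent of inhibition could differ between them. However, both substrates require the same active site and zinc finger, and there is no good reason to expect the plasmid to escape so large an effect. Even partial inhibition would leave lesions uncut in the treated samples, making them appear less oxidised and perhaps making the treatment look protective. Repeating the check on plasmid would spend material refining the size of a bias that is already too serious to risk.

The reviewer can accept the conclusion without further experiments. The identity of the inhibitor remains open, but the evidence that this carry-over interferes under these conditions is strong, and dropping direct digestion of the treated samples is justified.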